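A test tuned to a strong responder can leave a weak one at background. I read that a spin which pellets clusters of the enzyme CaMKII alpha leaves most beta clusters suspended, probably because they are smaller or looser. Beta seems unable to cluster until it is spun much harder.

Likewise, stripes of a guidance protein repel one kind of embryonic neuron while another kind appears indifferent. With five times as much protein, the second kind gathers on the stripes. Each blank reflects the setting chosen.

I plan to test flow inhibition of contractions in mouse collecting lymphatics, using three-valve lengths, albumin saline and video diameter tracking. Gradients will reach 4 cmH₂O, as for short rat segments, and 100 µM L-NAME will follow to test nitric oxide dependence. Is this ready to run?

I too am inheriting a setting, and could miss whatever needs more. My gradient is the gentle spin, and my long vessels may be beta, wrongly declared unresponsive.

In rat mesentery, healthy segments with three or four valves rarely respond at these gradients, probably because their resistance limits shear. Most two-valve segments do, as do most long ones given 1 mM luminal L-arginine. For mice this is only a suspicion, so I will first pilot all three preparations. Inhibition confined to the short or supplemented ones would confirm my concern. Arginine often defeats 100 µM L-NAME, so I will reserve separate, unsupplemented vessels for blockade, at a length that responds unaided.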